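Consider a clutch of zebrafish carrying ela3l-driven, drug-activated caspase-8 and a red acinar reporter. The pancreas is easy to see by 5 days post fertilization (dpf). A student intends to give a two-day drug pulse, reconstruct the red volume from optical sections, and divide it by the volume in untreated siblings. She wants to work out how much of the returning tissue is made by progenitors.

Write regrown volume as V = Sg + P, where S is the acinar remnant, g its fold expansion, and P progenitor output. V approximates P only when Sg is negligible.

Killing requires transgene expression during exposure. Rapidly proliferating tissue probably contains immature cells that express it only afterward, so dosing at 5 dpf leaves several percent, however bright the reporter.

Minimizing S therefore means waiting until proliferation falls: apply 5 µM AP20187 at 7–9 dpf. Verify that EdU-positive acinar cells stay nearly absent through four days after washout. Confirming P's source requires lineage tracing.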